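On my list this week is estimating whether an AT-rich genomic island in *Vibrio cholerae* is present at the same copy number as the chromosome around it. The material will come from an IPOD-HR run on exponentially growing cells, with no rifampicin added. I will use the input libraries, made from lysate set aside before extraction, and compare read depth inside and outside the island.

Does the origin of these libraries change anything? I would worry if I had the interphase fraction. Quiet, AT-rich DNA overlapping H-NS sites can be under-recovered there, as is known for one strain of this organism, which is why searches for silenced regions should include negative domains. Such a trough would say nothing reliable about copy number.

But that depletion is measured relative to input, and input is what I will have. My aliquots leave the workflow before the interphase is selected, so this is an ordinary coverage problem.

I will count uniquely mapped reads in equal windows, mask repeats and make the usual check for base-composition bias from library preparation. Growing cells have more copies of DNA near replication origins, so the island's own flanks are a better reference than a whole-genome mean. A ratio near one will indicate equal copy number.

I will divide median island depth by median flanking depth in each replicate and report that as the relative copy number.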